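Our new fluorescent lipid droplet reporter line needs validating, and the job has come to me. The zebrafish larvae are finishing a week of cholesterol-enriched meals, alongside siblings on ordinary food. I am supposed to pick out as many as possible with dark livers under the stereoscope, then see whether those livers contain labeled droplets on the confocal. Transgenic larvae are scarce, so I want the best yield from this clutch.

My instinct is to pick them while well fed, but that could waste about a third of the usable fish. Withholding food makes cholesterol-induced opacity more consistent, with most of the gain arriving on the second day. I will therefore give both groups 48 hours in clean water without food before picking, rather than stopping at 24. The timing has only been lightly tested, so I will photograph a few individuals daily in this line and check that fasted controls remain clear. My validation will specify fasting-associated steatosis and the fast's duration.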